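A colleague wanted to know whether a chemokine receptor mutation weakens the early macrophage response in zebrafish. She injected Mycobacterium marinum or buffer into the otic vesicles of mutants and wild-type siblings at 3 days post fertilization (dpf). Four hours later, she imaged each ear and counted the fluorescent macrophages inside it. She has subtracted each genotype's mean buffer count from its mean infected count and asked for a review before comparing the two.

These counts arise as macrophages migrate toward the bacteria and cross into the vesicle, and how readily they cross depends on larval age. Qualitative imaging shows that at 4 dpf they enter less readily and gather around the ear, so a count at that age must include the surrounding tissue. Her larvae, however, were injected at 3 dpf, when an interior count at four hours can reveal a recruitment defect. The vesicle wall is a suitable boundary, and she can compare the buffer-corrected counts as planned.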